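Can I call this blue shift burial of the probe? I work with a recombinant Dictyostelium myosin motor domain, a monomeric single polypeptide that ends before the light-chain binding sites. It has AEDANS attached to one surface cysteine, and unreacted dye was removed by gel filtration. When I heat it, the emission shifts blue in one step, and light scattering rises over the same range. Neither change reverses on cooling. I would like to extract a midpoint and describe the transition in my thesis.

Yes, that is the reasonable reading. A blue step needs extra care when the dye is on one subunit of a noncovalent complex, such as a light chain on a myosin head. The released subunit can emit bluer than the bound one, so separation can pass for burial. Your construct is a single chain with no partner to lose. There is no free subunit to measure, and you can proceed with an ordinary melt analysis.

1. Subtract buffer blanks from spectra excited at 365 nm. Inspect the hot spectra to make sure that scattered light is not distorting the blue edge, and lower the protein concentration if it is.

2. Calculate L = I450/I535 at each temperature. This ratio increases as the band moves blue and largely cancels changes in overall brightness.

3. Fit baselines below and above the step, then normalize with P = (L − Llow)/(Lhigh − Llow), using the baseline values at each temperature.

4. Fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)]. Your midpoint is T0.5, and d describes the breadth of the transition. Check the residuals, and repeat with fresh samples to estimate the uncertainty.

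5. Overlay the scattering curve and, if available, a tryptophan I320/I365 curve or a calorimetric scan. Use the same heating rate for all of them, such as 1°C/min.

6. Report the value as an apparent midpoint, together with the rate, buffer, nucleotide and protein concentration. Because the process is irreversible, do not turn the fit into an equilibrium free energy.

In the thesis, say that the probe enters a less polar environment, consistent with burial as the motor domain denatures and aggregates. Since the two signals change together, these data do not distinguish burial within one denatured molecule from burial between aggregated molecules, but your description does not depend on that distinction.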